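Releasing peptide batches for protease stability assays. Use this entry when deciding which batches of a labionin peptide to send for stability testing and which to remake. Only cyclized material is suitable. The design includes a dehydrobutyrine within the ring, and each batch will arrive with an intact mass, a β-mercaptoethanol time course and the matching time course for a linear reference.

1. Do not reject a batch for gaining 78.01 Da. In at least one scaffold, dehydrobutyrine just after labionin's central residue takes up the thiol under mild conditions, so this rule could discard good material. Other scaffolds and positions need checking individually.

2. Do not treat an unchanged linear reference as proof that the adduct comes from dehydroalanine. In the known case, the same dehydrobutyrine is unreactive without the ring.

3. Test a separate sample with iodoacetamide. A 57.02 Da increase exposes cysteine that has not closed a ring.

4. Inspect the MS/MS spectrum, because closed rings suppress fragmentation within them.

5. Identify the ring by hydrolysis, derivatization and LC-MS. Lanthionine plus dehydroalanine matches labionin in mass and also passes the cysteine test, so skipping this could mean measuring the stability of the wrong structure.

6. Hold batches showing free cysteine or the wrong ring for repurification or remaking. Release those with confirmed labionin and neither defect, regardless of thiol uptake.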